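A mass spectrometrist naturally regards ammonium acetate as a harmless carrier for proteins. But a disordered chain that is drawn together by oppositely charged regions expands as this buffer's concentration rises, because the surrounding ions shield those charges. The measured shape partly reflects the medium. Each ion does little, but any component can matter when there is enough of it.

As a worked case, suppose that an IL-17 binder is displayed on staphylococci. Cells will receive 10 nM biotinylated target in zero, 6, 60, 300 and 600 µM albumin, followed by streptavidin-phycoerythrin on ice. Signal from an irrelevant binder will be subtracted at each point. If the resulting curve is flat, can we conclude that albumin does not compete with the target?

The inference requires that the dominant solute have no influence apart from the one being tested. Like the buffer ions, however, albumin is abundant enough for incidental effects to register, and fluorescence, like the chain's shape, may partly report its surroundings.

Charge shielding need not be involved, and the analogy supplies no direction. The relevant observation, so far confined to one target, is that near-physiological albumin can elevate the signal from cells that bind target. Crowding is one untested explanation. A flat curve might therefore be a gain and a competitive loss cancelling, and the candidate would be wrongly cleared.

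Subtraction cannot help, because an irrelevant binder does not share the gain. Nor can we simply use less, as the spectrometrist would, since 600 µM is the condition of interest. Instead, include at all five concentrations an IL-17 binder from another scaffold, confirming that neither it nor the display tag binds albumin. Normalise each curve to display level and to its own albumin-free value. If both are flat, the candidate tolerates albumin. If only the reference rises, treat the flat candidate as possibly subject to partial competition.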